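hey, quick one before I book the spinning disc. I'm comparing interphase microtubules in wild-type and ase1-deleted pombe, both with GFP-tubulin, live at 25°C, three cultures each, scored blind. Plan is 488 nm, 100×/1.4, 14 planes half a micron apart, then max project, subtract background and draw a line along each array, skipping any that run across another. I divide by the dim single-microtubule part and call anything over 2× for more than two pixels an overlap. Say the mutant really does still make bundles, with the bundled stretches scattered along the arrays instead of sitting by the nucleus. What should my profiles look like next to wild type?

Your line scan reports how much GFP-tubulin lies within the blur of the objective, so it roughly counts microtubules at each position. It doesn't directly report crosslinking or polarity. Two independent microtubules within about 250 nm sideways, or above one another in the projection, could therefore look bundled. In a cell only 3 to 4 µm wide, that will sometimes happen. But if there were no bundles at all, you'd mostly see flat traces near 1×, with brief spikes where filaments cross. Skipping crossing arrays removes most of those, and the original planes will help with the rest. Chance proximity is unlikely to produce sustained plateaus in many arrays.

The cutoff could also hide some real overlaps. Exactly two microtubules should give about 2×, so noise and focus will put some pairs just below your line, while stretches of three or more should pass comfortably. This could lower the overlap count, particularly if mutant bundles are thinner, but the steps will still be visible in the profiles, and it won't turn a central pattern into a scattered one. Checking the calls at about 1.5× on the same images would show how much you're missing.

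Under your assumption, wild type should show a main peak or plateau near the nucleus, roughly 2 to 4×, stepping down to 1× towards the tips. Mutant arrays should also have stretches at about 2× or higher, but at variable positions, sometimes near an end and sometimes several per array, with single-microtubule stretches between them. Plot overlap position relative to the nucleus and you should get a central cluster for wild type and a broad spread for the mutant. Keep the individual traces, because averaging will flatten the scattered mutant peaks and make bundling look absent. Go ahead and book it.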